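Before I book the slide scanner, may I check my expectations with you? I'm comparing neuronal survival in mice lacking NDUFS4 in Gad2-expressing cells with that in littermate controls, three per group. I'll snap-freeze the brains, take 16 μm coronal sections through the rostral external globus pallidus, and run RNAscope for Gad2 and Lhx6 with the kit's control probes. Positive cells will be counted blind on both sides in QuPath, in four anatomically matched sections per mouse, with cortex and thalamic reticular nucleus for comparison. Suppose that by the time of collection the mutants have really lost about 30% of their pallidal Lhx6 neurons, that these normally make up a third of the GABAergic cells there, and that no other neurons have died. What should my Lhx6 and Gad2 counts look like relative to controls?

Let's put 300 GABAergic neurons on the board for a control pallidum, 100 of them Lhx6-positive. If we remove 30 of those, we have 70 Lhx6 cells and 270 Gad2 cells, because each lost neuron carried both markers.

Could stressed survivors lose their labelling and exaggerate the drop? We are counting positive cells, and RNAscope detects individual transcripts, so expression would have to fall far enough to cross our threshold. That is unlikely for abundant Gad2, and nothing here suggests it for Lhx6. Puncta per surviving cell would reveal any dimming, as would a large Lhx6 drop with Gad2 preserved.

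Could shrinkage pack the survivors together and hide the loss? It could slightly inflate density, but counting the whole outlined pallidum in matched sections largely avoids that.

So we expect Lhx6 counts at about 70% of control and Gad2 counts at about 90%, with cortex and thalamic reticular nucleus unchanged. The Lhx6 share of pallidal Gad2 cells should fall from 33% to about 26%. With three mice per group, the 10% Gad2 dip may be hard to resolve, so an apparently flat Gad2 result would not by itself contradict the Lhx6 loss.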